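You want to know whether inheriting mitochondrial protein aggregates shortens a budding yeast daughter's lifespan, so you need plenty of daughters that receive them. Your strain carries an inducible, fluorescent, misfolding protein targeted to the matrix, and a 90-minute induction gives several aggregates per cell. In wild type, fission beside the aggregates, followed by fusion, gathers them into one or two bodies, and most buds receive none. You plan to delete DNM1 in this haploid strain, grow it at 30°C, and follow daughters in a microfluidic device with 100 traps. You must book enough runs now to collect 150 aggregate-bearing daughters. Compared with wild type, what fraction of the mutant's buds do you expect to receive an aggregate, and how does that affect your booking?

Induction gives several aggregates, and wild type gathers them into one or two using fission and fusion. Removing Dnm1 should hinder that gathering. If the separate aggregates each had an independent chance of entering the bud, more daughters would receive one, and you could book fewer runs.

But that calculation assumes they travel as easily as before. Fission also cuts mitochondria into pieces that can move separately. Without it, continued fusion produces one interconnected net, often collapsed along one side of the mother. Buds still obtain mitochondria, typically as a tubule drawn from that net. Soluble matrix contents can flow along the tubule, whereas a bulky aggregate is likely to remain lodged in the mesh. Several aggregates stuck in the same net do not amount to several independent chances.

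Could anything else change the yield much? The deletion is viable and grows well at 30°C, so a shortage of buds is unlikely. The fluorescent tag may affect aggregation, but it already gives visible aggregates in this strain. Induction is brief, so later buds will draw on a dwindling supply, which makes the first buds the sensible ones to count. None of these outweighs the transport problem.

The device adds a separate limit. A daughter is useful only if she stays trapped for her whole life, so 100 traps give at most about 100 lifespans per run. If you cannot select carriers at loading, a 10% inheritance rate yields ten useful daughters per run, requiring fifteen runs before losses.

I expect the mutant's fraction to be no higher than wild type's, and possibly lower. Book twenty runs, using one bud in ten as a planning figure and allowing for a quarter being lost. Count inheritance in both strains during the first run, then release any surplus bookings. I am moderately confident that the deletion will not help, and much less sure of that exact fraction.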